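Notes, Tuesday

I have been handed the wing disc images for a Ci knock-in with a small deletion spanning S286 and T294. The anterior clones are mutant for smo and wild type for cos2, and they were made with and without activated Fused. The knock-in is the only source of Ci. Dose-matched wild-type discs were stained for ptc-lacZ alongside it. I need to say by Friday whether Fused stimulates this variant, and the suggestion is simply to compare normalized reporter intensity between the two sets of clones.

Could the missing sites make this comparison misleading? They could if Cos2 were absent. There, Fused still stimulates intact Ci but fails to stimulate, and often inhibits, variants missing a site cluster, even hyperactive ones. My clones are wild type for cos2, so that concern does not apply, and the suggested comparison is right.

I will divide each clone's intensity by the border intensity of wild-type discs from the same experiment, subtract activity without Fused from activity with it, and test two-sided. A rise will mean that Fused stimulates the variant.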